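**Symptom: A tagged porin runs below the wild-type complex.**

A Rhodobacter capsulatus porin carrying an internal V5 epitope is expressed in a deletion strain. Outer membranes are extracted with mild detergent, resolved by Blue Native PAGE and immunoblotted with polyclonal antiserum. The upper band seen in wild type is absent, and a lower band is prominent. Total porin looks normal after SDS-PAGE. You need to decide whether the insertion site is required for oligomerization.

**Possible causes:** Oligomerization may be impaired, or the antiserum may be missing an oligomer that is present. Antibody binding varies with assembly state, so neither a prominent lower band nor a normal SDS signal proves that the upper band would be visible.

**Actions:**

1. Verify that the protein reaches the outer membrane and dissolves in the detergent.
2. Load one extract twice, and probe the resulting native blots separately with antiserum and anti-V5. Include wild type, the deletion strain and a working variant tagged elsewhere.
3. Optimize each antibody on native blots, which may need much more than denaturing blots.
4. Assay function regardless of the outcome, because both antibodies can fail. Record at least 100 bilayer insertions over three or more membranes, and test complementation in cells.

**Interpretation:** A specific upper band with either probe establishes some assembly. Only lower bands with both probes, plus correspondingly altered function, support an assembly or stability defect, possibly an indirect one. With antiserum alone, record "complex not detected."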